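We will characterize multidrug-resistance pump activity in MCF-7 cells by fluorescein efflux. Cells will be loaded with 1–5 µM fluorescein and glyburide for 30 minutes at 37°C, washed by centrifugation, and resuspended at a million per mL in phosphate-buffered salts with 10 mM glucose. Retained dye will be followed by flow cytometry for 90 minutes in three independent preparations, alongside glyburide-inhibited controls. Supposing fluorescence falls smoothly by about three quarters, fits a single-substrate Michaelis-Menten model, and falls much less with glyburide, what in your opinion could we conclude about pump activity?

Let's start with where this kind of assay comes from. Flow efflux assays grew up largely on blood cells and suspension tumour lines. They rely on cells staying intact as single cells, keeping their pumps at the surface, and supplying those pumps in a simple buffer. MCF-7 cells are adherent, so we have to detach them, which might shift the absolute rate. But they generally tolerate a couple of hours in suspension, and we can gate on live singlets. If membrane damage were driving the loss, the glyburide-treated cells would empty too.

Next, could we be watching the fuel run out? We supply 10 mM glucose, and at a million cells per mL we would use, roughly, a tenth of it or less in 90 minutes. These cells glycolyse well, and exporting micromolar dye is a tiny demand on millimolar ATP. Glutathione is also millimolar, and fluorescein needs no conjugation before export. Either pool would have to fall drastically to shape our curve, which is unlikely over this period.

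We also assume that fluorescence tracks the amount of dye, and fluorescein dims in acid. To lose three quarters of the signal that way, we would need the cytoplasm to fall to about pH 6 or below, and mainly in the uninhibited cells. That is implausible in buffered, fed cells.

So we can conclude that these cells have functional, glyburide-sensitive fluorescein efflux, consistent with MRP-type multidrug-resistance pumps, and that it accounts for most of the dye loss. The difference from the inhibited control measures that activity. We can report the Michaelis-Menten parameters as apparent, population-level descriptions of suspended cells, with molar values requiring intracellular calibration. Glyburide is not selective enough for us to name the individual transporter.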